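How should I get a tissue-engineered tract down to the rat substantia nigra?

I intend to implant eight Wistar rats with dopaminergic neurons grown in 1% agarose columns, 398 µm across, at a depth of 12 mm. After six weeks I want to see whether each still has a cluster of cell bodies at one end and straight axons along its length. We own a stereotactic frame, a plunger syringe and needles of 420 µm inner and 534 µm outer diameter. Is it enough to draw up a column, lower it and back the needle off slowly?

Add a breakable cover over the tip. An open needle occasionally leaves these grafts in rat brain with a squashed cell cluster and wavy axons, even when the bore is narrow and the release gentle. The evidence is a small amount of qualitative histology, but the damage is there straight after surgery. At six weeks, you could easily mistake it for degeneration.

One possible cause is brain tissue entering the bore on the way down and pushing against the gel, which is the reason for keeping the tip closed until you arrive.

1. Cut 2 cm of Isoplast 2510 tubing, 559 µm inside and 686 µm outside, and close one end with an electric bag sealer.
2. Trim the seal to 0.5 mm. Make three cuts in it, parallel to the tubing, so that it vents and breaks readily.
3. Draw the column into your needle, slip this sheath over it, and attach the needle to the syringe on the frame.
4. Open the dura and descend to 12 mm.
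5. Lock the needle in position, then pull the sheath up with forceps until the seal breaks.
6. Brace the plunger with a stationary arm and raise the needle and sheath, leaving the graft behind.

Columns placed like this keep separate cell body and axon zones with no visible compaction, judging from limited histology with no direct comparison against bare needles. The cost is about 150 µm of extra diameter, whose effect on brain injury is unsettled.

Should you still see compression, image some columns before loading and again after releasing them into medium, with no brain involved. Any fresh deformation means your loading or release needs correcting, and a sheath would not be expected to help with that.

For your eight rats, make the sheaths before surgery and use one on every descent.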